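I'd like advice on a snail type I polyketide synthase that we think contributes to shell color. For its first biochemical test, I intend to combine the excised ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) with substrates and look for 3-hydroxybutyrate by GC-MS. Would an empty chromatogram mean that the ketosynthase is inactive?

Your only carrier is the detached native one. In split duck ApPKS, a polyketide synthase, that carrier loads but delivers no detectable condensation product, although *E. coli* ACP delivers product. Were the snail enzyme similar, you would wrongly call it inactive.

Test both carriers at equal concentrations of their phosphopantetheine-bearing forms, alongside ketosynthase-free controls. Verify carrier loading and ketosynthase priming by mass spectrometry. If either fails, first try adding active acyltransferase or preloaded ACP. If neither carrier yields product despite working reduction, suspect the ketosynthase fragment and try intact enzyme. Keep snail ACP if it works.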